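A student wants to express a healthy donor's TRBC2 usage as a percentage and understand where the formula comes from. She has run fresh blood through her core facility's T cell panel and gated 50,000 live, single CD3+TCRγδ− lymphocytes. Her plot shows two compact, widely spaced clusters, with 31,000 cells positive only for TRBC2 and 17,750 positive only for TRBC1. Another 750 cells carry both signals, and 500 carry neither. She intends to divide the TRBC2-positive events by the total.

Start with how a cell becomes a positive event.

1. Let N be the number of αβ T cells, p the fraction bearing TRBC2, and s the chance that such a cell stains above the threshold. With negligible false positives, the expected positive count is N × p × s.

2. Dividing by N gives p × s. Direct counting therefore recovers p when s is close to one.

3. A weak stain lowers s. Under indirect staining, SAM.2 can lose a third or so of the positives in some donors, whereas JX1.1 tends to separate them better. This varies among laboratories, so s must be judged from one's own plot.

4. Restricting the denominator to single positives does not cancel s. If q is the TRBC1 fraction, and we ignore the rare double positives, that ratio is ps / (ps + q), which still falls as s falls.

5. Nearly every healthy αβ T cell bears one of the two chains. Missed TRBC2 cells must therefore turn up as double negatives, contributing roughly p × (1 − s) of the total. The double-negative fraction sets a ceiling on the loss.

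6. Here that fraction is 500 / 50,000, or 1%, and the clusters stand well apart. Even if every double negative were a missed TRBC2 cell, the answer would move by one point. The stain is sensitive enough, and her intended calculation is right.

7. The result is 100 × (31,000 + 750) / 50,000 = 63.5%. This includes the 1.5% positive for both chains, which is an ordinary amount.

8. As a check, the TRBC1-negative share is 100 × (31,000 + 500) / 50,000 = 63%. That indirect figure is only a fallback for healthy cells with two clean TRBC1 peaks, and she has no need to substitute it.

She should report 63.5% of αβ T cells as TRBC2+, without adjustment.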